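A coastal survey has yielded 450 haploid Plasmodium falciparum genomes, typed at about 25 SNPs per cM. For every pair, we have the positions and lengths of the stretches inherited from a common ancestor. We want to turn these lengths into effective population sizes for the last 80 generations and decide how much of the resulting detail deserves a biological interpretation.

Two genomes with an ancestor g generations back are separated by 2g meioses. Each contributes one crossover per 100 cM on average, so segment lengths are approximately exponential with mean 50/g cM. Smaller populations produce more common ancestors, which lets IBDNe infer size from sharing.

However, length constrains age only loosely, and the generations are fitted together. Excess sharing at one age can therefore distort another. In particular, correctly called segments younger than 1.5 generations can contribute to a dip near generation 20.

The fraction of segments surviving a cutoff c is about exp(−gc/50). At 4 cM, this is over 90% for g = 1 but about 2% for g = 50. Raising the cutoff thus preserves the troublesome segments while starving older estimates.

It follows that we should keep 2 cM with hmmIBD and filter by age. In a matched simulation of a smooth history, use the genealogies to delete segments younger than 1.5 generations, then refit. The dip typically shrinks greatly, but findings vary among labs, so verify this for your design. Field segments lack age labels, and pruning relatives is only an unvalidated proxy. Interpret the coastal curve's overall trend, and require independent evidence for any bottleneck.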